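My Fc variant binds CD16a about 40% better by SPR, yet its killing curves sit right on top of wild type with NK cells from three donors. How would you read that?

I would read it as no meaningful ADCC improvement under these conditions, which is what I'd expect from a 1.4-fold affinity gain. Even a proportional EC50 shift would disappear within the roughly twofold variation common in primary NK assays. Primary cells are also so sensitive that, on antigen-rich targets, wild type may leave little room for improvement. Established enhancements, such as afucosylation or S239D/I332E, typically improve binding around tenfold or more.

If a small gain matters, I would check these in order:

1. Confirm that the SPR difference is real. Active concentration errors, a little aggregate or slightly lower fucosylation can each produce 40%. Compare independent, SEC-purified preparations from the same host against both CD16a 158V and 158F, and check their glycans.

2. Check that the killing assay can detect enhancement. Adding afucosylated wild type is the quickest informative experiment. If it shifts clearly and your variant does not, any benefit is small. If it also overlaps, the assay is probably at its ceiling.

3. Make CD16a engagement limiting. Use low-antigen targets, 158F/F donors and effector-to-target ratios of 1:1 to 3:1, with twofold dilutions around the EC50. Compare EC50 ratios within each donor, since pooling curves can hide small shifts.

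CD16-expressing NK92 cells are less sensitive and may resolve a small gain better. A CD16a reporter assay is another, more precise fallback, although it will not establish better killing. If the curves still overlap, report the variant as comparable to wild type, and move to a stronger variant or afucosylation if enhanced ADCC is your goal.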